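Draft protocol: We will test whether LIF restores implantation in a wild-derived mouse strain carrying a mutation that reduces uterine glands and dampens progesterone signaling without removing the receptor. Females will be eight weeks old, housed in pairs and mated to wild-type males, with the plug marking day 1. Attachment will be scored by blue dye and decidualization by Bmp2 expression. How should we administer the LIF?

Comments: The tempting default, day 4, comes from healthy animals, whereas yours are impaired in a preparatory step. Anything that matures slowly looks incapable when tested on a faster system's schedule. Mouse stem-cell models of the blood-brain barrier, for unknown reasons, need about a week to seal, and seem defective if assayed at two days like many human models.

Your slow step may be progesterone priming, without which LIF cannot act. Day 4 dosing could therefore make a rescuable uterus look hopeless. In one laboratory line, LIF fails on day 4 but works on day 5. Your strain's timing is unknown, so proceed as follows.

1. Measure Ihh, Hdc, Fst and Ltf in mutants on days 4 and 5 against receptive controls. Look for the first three to rise and Ltf to fall, and sample later if necessary.
2. On the best-matching morning, inject vehicle or LIF intraperitoneally, starting from 50 µg. Score attachment the next day.
3. Compare decidualization at equal times after attachment. If it is weak, test longer priming by inducing diapause with ovariectomy and daily progesterone, then reactivating with estradiol plus LIF.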